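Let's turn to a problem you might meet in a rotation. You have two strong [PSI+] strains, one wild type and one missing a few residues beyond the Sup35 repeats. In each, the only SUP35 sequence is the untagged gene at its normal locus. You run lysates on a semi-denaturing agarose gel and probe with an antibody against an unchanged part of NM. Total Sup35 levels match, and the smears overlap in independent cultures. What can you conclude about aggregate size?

You can conclude that the deletion causes no detectable size change under these conditions.

When would I hesitate over that answer? I would hesitate if the cells also made a tagged NM fragment as a tracer. Such a fragment can wipe out a mutant's size shift, even as a single matching copy under the native promoter. You would then need strains without it. But look at what these cells contain. They have one untagged gene, and NM comes up only as the place where the antibody binds on the membrane. You already have the comparison that counts, so there is no tracer to validate and nothing to rebuild.

Go ahead with the ordinary analysis. First, choose an exposure that isn't saturated. Second, subtract background and trace the intensity down each lane. Third, normalize each trace to its total, so that a darker smear doesn't look like a longer one. Fourth, compare the positions of the smears within each gel, and judge any gap against the variation between cultures. Then report the result as a finding about the mutant.

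Now, a gel has limited resolution, so if you want to go further and say that fragmentation is normal, use an independent assay on these same strains. Grow them in 3 mM guanidine hydrochloride for about 12 hours to run down the heritable seeds, and stop before the cells are cured. Wash the drug out and count seeds as they recover, since a steady-state count can miss a mild defect. If conversion is unchanged, slower recovery together with larger aggregates and more soluble Sup35 would point to impaired fragmentation, and a weakened Hsp104 allele can make that easier to see.

For the question I asked, though, the overlapping smears mean just what they appear to mean.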